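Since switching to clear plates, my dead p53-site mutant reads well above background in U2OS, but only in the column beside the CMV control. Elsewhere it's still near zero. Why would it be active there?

It almost certainly isn't active. Light from the CMV wells is traveling through the clear plastic and being counted in the neighboring column. CMV can be thousands of times brighter than a dead mutant, so even a fraction of a percent of crosstalk looks like real signal.

Go back to opaque white plates, or grow the cells in clear ones and transfer the lysate to white for reading. If you need to see the cells, use white-walled, clear-bottom plates and put white backing tape underneath before the read.

To confirm it, put wells containing only buffer and substrate beside the CMV column and some more at the far side of the plate. Signal in only the adjacent blanks proves crosstalk. If those blanks stay dark and the mutant still reads high after transfer to a white plate, suspect carryover from the CMV wells, and use fresh tips and pipette CMV last.

Even in white plates, leave an empty column beside CMV and use ten- to a hundredfold less of that plasmid, making up the difference with empty vector. I'd repeat any samples that sat next to bright wells instead of subtracting a correction, and that includes checking weak wells beside your wild-type reporter.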